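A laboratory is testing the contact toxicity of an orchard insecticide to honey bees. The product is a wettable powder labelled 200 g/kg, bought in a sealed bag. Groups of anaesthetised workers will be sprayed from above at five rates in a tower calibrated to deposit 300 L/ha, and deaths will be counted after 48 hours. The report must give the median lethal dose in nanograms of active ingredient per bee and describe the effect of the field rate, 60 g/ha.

Begin by measuring how much active ingredient the bag contains. Weighing by the label passes any error in that figure to every dose in equal proportion, and neither the balance nor the tower calibration will expose it. Weak product makes the substance seem safer, and strong product makes it seem more toxic. Content is often within about a tenth of the label but can be out by a quarter or more either way. Evidence on how often this happens is limited, so check each pack.

1. Analyse three representative portions by validated liquid or gas chromatography against a certified standard. Check recovery and agreement between portions, and repeat anything surprising.

2. Calculate product mass (g) as 1000 × R × V ÷ (D × C), where R is the target rate (g/ha), V the batch volume (L), D the deposit (L/ha) and C the measured content (g/kg). If this powder contained 160 g/kg, a 2 L batch for the field rate would need 2.50 g instead of 2.00 g.

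3. Sample each stirred solution at loading and analyse it. An unexpected concentration points to settling, degradation, or an error in preparation or assay.

4. Promptly weigh sprayed discs before, during and after each series. A deposit of 1 µL/cm² equals 100 L/ha.

5. Multiply measured concentration (g/L) by measured deposit (L/ha) to obtain the delivered rate. Use it for all conclusions, and confirm that the series reaches 60 g/ha.

6. Estimate ng/bee as 10 × delivered rate × 1.05 cm². This average exposed area applies to anaesthetised workers sprayed from one side and varies among products. For a product-specific dose, measure residues in extra bees frozen immediately after spraying.

If analysis is delayed, freeze aliquots with spiked stability controls and correct the rates later. If it is impossible, seek a lot-specific certificate of analysis, report rates as nominal and add a higher rate.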